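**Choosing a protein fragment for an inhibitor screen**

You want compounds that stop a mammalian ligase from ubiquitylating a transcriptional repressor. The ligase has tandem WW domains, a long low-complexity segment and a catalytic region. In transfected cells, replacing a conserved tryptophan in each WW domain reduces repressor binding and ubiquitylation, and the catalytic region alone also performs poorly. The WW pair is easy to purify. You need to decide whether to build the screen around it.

Blots like these arise when the WW domains are required, but also when two constructs fail for unrelated reasons. The mutated domains may misfold or block the remaining enzyme, while the short fragment may fail because it lacks the low-complexity segment. In that case, you could spend the screen targeting domains the ligase can do without.

1. **Build the deciding construct before screening.** Remove both WW domains at the edges of their annotated or predicted folds. Leave every other region in place, above all the low-complexity segment.

2. **Read out two things.** Test repressor binding by co-immunoprecipitation. Separately, pull down tagged ubiquitin under denaturing conditions and blot for the repressor. Include wild type, empty vector and catalytically inactive ligase to account for endogenous activity, and compare expression in the inputs.

3. **If function persists, reconsider the screen.** The domains are dispensable in this setting, whatever the tryptophan mutant suggested, so occupying their pockets may not stop ubiquitylation.

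4. **If function disappears, verify the construct.** Shift the boundaries and examine folding or self-ubiquitylation. Consistent loss of repressor modification in otherwise competent proteins supports a WW screen.

5. **Map the contacts.** Compare binding by the isolated WW pair and the catalytic region. Binding by the pair shows that it is sufficient, which does not make it necessary. Set boundaries afresh for any paralog.

6. **Probe the pockets last.** Substitute exposed contact residues. Test dependence on the substrate's recognition motif separately, because another region might read it, and examine a relative naturally lacking WW domains if one exists.

The evidence for this failure is limited and comes mostly from qualitative overexpression blots, so your mutant may prove right. Repeat the decisive comparison near endogenous expression before committing the budget.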